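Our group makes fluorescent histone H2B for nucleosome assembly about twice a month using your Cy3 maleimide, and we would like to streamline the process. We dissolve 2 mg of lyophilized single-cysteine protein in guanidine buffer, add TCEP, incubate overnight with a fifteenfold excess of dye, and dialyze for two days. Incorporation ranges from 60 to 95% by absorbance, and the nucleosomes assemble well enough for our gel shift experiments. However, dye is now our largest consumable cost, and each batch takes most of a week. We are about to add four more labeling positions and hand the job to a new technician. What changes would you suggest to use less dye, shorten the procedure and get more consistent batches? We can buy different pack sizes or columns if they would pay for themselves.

I would try a threefold dye excess, a two-hour reaction and a desalting column. Your variability probably comes from incomplete reduction or TCEP consuming maleimide. Overnight labeling can also put dye on lysines, which absorbance and gel shifts won't reveal.

Reduce 2 mg in 0.5 mL of guanidine buffer, pH 7.0, with 10 mM DTT for an hour. Desalt thoroughly into degassed guanidine buffer with 1 mM EDTA and immediately add about 0.35 mg of dye in dry DMSO. After two hours at room temperature in the dark, quench with DTT and desalt into unfolding buffer for octamer assembly.

Buy 1 mg packs and label three mutants per vial, since dissolved maleimide keeps poorly. Using 80% less dye should cover the columns. Test each new position at small scale, confirming reduction on a nonreducing gel (remove guanidine first). Cysteine-free H2B should stay nearly unlabeled. If incorporation is below 80%, recheck reduction and DTT removal before increasing to fivefold. Verify each site once by peptide mapping, then freeze several months' supply in aliquots.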